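A little PKH26 dye, dripped into a mouse's nose, marks the lung's resident macrophages. During allergen exposure, neighbouring dendritic cells can briefly acquire it too, possibly by eating labelled cells. Inspect only the start and finish, and the label looks faithful. Two clean snapshots can enclose an eventful interval.

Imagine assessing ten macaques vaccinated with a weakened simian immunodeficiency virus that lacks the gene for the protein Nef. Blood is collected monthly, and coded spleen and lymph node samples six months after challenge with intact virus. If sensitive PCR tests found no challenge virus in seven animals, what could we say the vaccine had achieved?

Again the snapshots are far apart, and whatever clears between them goes unrecorded. A contained infection, like the straying dye, could be invisible by the end. Declaring all seven uninfected might confuse control with prevention.

The dye problem is solved by looking midway, but late tissues must be searched for footprints. Test lymph node T cells against fragments of Nef that the vaccine cannot make, and stain spleen for intact Nef, comparing both with vaccinated, unchallenged animals. The tests' error rates are unknown, so even a blank result cannot prove prevention. Animals with only these traces probably controlled an infection, and should be counted separately from both the overtly infected and the wholly negative.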